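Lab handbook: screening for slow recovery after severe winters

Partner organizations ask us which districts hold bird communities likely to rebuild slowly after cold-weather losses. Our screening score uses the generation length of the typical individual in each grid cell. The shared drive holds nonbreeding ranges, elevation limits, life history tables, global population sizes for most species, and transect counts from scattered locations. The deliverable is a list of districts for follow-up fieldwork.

1. Overlay nonbreeding ranges on an equal-area grid and trim unsuitable elevations. Retain species without population figures, because they still belong to the community.
2. Take logarithms of generation length, so that a few long-lived species do not swamp the score.
3. Average those values with weight 1/S for each of a cell's S species. This choice matters most. Population divided by range area is a poor guide to local numbers, and its errors would pass straight into the district list.
4. Correlate log count with log generation length within each transect. Omitting abundance creates bias only when it covaries with the trait, and the association is often near zero.
5. At widely separated, held-out transects, calculate Σnt/Σn from effort-corrected counts n and log generation lengths t. Regress mapped scores on these and record R² and slope. Change weights only if this improves validation on the same species. Our default rests on limited evidence, so repeat this for each new region.
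6. Rank districts by mean cell score. Avoid absolute cutoffs, because these maps tend to understate high values.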